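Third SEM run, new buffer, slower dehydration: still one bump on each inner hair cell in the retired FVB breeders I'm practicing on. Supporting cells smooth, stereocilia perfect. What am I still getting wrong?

Probably nothing. In normal FVB/NJ mice, the inner hair cell's cuticular plate can enlarge and develop a small knob by about four months, and retired breeders are usually well past that. With perfect stereocilia, smooth supporting cells and the same result across protocols, that's my best bet, though SEM alone can't establish it. Drying damage rarely appears exactly once per cell in one cell type.

Check the bump's position in your existing images. A modest mound on an enlarged plate fits the age change. A smooth, rounded balloon at the old kinocilium site, just behind the tallest row, could be a membrane bleb, because that spot lacks cuticular plate support. Blebs form before or during fixation, so slower dehydration wouldn't help. To minimize them, open the apex and gently perfuse fixative through the windows within a minute or two, using 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium chloride.

To confirm it in your colony, process a one- to two-month-old FVB alongside a breeder, keeping each animal's other ear for phalloidin and confocal stacks. Bumps only in the breeder point to age, and finding them in hydrated tissue rules out drying. Actin inside argues against a simple bleb. If both ages have them despite quick fixation, compare another strain.

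Your technique sounds ready for real samples. Just keep the controls matched for age and strain, since a normal knob can pass for pathological swelling by SEM.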